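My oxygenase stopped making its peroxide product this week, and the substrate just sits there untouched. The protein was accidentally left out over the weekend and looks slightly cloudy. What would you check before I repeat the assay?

The protein has most likely denatured over the weekend, and the cloudiness is aggregate or possibly microbial growth. I'd thaw a fresh aliquot rather than spend time rescuing it.

Before repeating the assay, make fresh ferrous iron and ascorbate solutions, plus fresh 2-oxoglutarate if your enzyme uses it. These are the next likeliest cause, and a yellow or brown iron stock has oxidized. Dissolve the iron in water or dilute acid, since it oxidizes quickly in neutral buffer.

Run the fresh aliquot, the old protein and a no-enzyme control side by side under your usual conditions. If only the fresh aliquot works, discard the old tube. If neither works, check the buffer pH and any stock that changed this week, and make sure no EDTA has crept in.

If that tube is all you have, spin it cold at top speed for 10 minutes, remeasure the protein concentration in the supernatant and run a gel to look for proteolysis. Intact, soluble protein is worth one assay with fresh iron, though I wouldn't trust it for kinetics. Start a new prep in the meantime, and flash-freeze it in single-use aliquots with about 10% glycerol so that one forgotten tube costs you little.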